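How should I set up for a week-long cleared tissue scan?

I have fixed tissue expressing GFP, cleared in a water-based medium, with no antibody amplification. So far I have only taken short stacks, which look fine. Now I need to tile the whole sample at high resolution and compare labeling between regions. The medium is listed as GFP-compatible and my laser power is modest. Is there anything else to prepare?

Yes, get some EDTP, which is sold as Quadrol and is a different chemical from EDTA. Even in a compatible medium, GFP loses signal at room temperature, on top of what the laser bleaches. Regions scanned on Friday can then look less labeled than those scanned on Monday.

Try 1 g EDTP per 99 g of your medium and recheck the refractive index. Use that mixture for soaking the sample, making the 2% agarose and filling the chamber. A plain bath would let it wash out. Expect roughly 40% more signal and slower fading. More is not necessarily better, as 10% changes tissue size more, and ascorbate is no substitute.

There are few hard numbers for week-long runs, so rehearse on adjacent slices with and without it, especially with Histodenz media or SDS-cleared tissue. EDTP is alkaline, so include a control at the same pH. Starting after equilibration, compare the fraction of background-subtracted signal each slice keeps. Leave the laser low, and revisit your first tile when the real scan finishes.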